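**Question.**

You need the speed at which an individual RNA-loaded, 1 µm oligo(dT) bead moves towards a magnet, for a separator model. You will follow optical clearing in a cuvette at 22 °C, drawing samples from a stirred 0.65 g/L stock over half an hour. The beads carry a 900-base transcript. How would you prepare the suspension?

**Model answer.** A bulk signal is being used to describe one unit. If units associate, it describes their assemblies instead, as when clustered gene delivery vectors appear by light scattering to be single particles several times too wide. Here, clumps would move faster than lone beads, and the model would promise too much capture.

Deionized water seems the natural way to keep charged beads apart, but at this concentration loaded beads approach 3 µm within minutes despite stirring, probably through RNA contacts. They remain near 1.1 µm in Tris containing 0.5 M LiCl and 1% SDS.

I would use that buffer, probe-sonicate for one minute at about 50 kW/m³, confirm single beads by microscopy, and size the stock every five minutes throughout. Because the magnet itself can chain beads together, I would also dilute samples in the same buffer until the measured speed no longer depends on concentration.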